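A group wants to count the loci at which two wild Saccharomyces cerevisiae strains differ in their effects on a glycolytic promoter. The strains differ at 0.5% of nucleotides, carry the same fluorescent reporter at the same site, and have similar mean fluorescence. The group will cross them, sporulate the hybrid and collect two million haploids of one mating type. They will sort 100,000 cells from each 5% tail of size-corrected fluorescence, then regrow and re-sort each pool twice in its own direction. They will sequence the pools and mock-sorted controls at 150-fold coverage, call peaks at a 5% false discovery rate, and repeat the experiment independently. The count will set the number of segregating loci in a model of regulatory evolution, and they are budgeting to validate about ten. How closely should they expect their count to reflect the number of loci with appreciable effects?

Sampling is unlikely to limit this count much. Each 5% tail of two million haploids supplies 100,000 cells, and 150-fold coverage gives an allele frequency error of about four percentage points per marker, which shrinks when neighbouring markers are averaged. Three rounds of sorting should move an isolated locus of appreciable effect well beyond that. Size correction limits the contribution of cell size, while the mock sorts account for alleles favoured by regrowth or mating-type selection. Replicated peaks should therefore be mostly real.

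Whether each peak represents one locus is less certain. The strains differ at about 60,000 positions across 12 megabases, and each haploid comes from a single meiosis. At roughly three kilobases per centimorgan, variants 50 kilobases apart stay together in about 85% of segregants. Sorting thus acts on the summed effects of long blocks containing hundreds of variants. Two neighbours acting in the same direction will tend to give one peak, and two acting oppositely may give none, even if each has a substantial effect.

Such neighbours need not be rare. With 30 randomly placed loci, about a fifth would lie within 50 kilobases of another, and with 100, more than half would. The similar parental means offer no reassurance, since they suggest that increasing and decreasing alleles roughly balance, however many there are. A result of ten peaks could therefore come from about ten loci or from considerably more, although findings are mixed on how often opposing neighbours conceal loci in real crosses.

The independent repeat has the same linkage and will merge or miss the same loci. The false discovery rate says nothing about omissions, and validating ten peaks would leave apparently empty regions untested. The model would receive too few loci, with effect sizes that really belong to whole blocks.

The group should expect an undercount, possibly by severalfold, although its direction is much more certain than its size. The mapping is worth doing, but the count should enter the model as a lower bound, with the ten validations regarded as a sample of the detectable regions.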